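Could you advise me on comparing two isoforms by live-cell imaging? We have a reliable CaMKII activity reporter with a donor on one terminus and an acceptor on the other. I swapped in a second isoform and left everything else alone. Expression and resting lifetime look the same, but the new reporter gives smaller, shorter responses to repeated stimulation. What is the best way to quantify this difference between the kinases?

You carried the tags over unchanged, yet isoforms can tolerate them differently. Green Camuiβ appears poorly assembled in lysate, unlike its α parent, though the consequences in neurons are inferred. CaMKII stays active through phosphorylation by neighbouring subunits, so defective assembly could explain both your observations.

Start with fluorescence-detection size-exclusion chromatography of each reporter's lysate, using a column that resolves megadalton complexes and singly tagged references. Look for excess late-eluting material, and rule out cleavage by denaturing gel. If assembly is faulty, alter the linkers, then repeat sizing and imaging. Meanwhile, describe a reporter difference, possibly caused by assembly.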